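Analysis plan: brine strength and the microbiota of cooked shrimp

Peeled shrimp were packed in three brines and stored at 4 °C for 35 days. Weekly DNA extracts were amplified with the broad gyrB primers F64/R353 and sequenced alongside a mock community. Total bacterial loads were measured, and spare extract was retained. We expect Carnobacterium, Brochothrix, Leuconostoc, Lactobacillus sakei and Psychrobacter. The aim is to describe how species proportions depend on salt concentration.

Abundances will be based on the sum of gyrB and parE reads. In Firmicutes, these primers amplify both paralogues, and parE is often the main product. It supplies roughly 70–95% of Carnobacterium reads, 80% for Brochothrix and 60–90% for Leuconostoc, but only 30% for L. sakei and none for Proteobacteria. A gyrB-only filter would cut the first three severalfold and exaggerate L. sakei and Psychrobacter.

1. We will extract both genes from multiple genomes per expected species, trim them to the amplicon and label them by gene and species.
2. Denoised sequences will be assigned against the combined reference. Cutoffs will follow distances within and between species, since strains of one species may share only about 94–95% gyrB identity.
3. The primary outcome will be (species gyrB reads + species parE reads) / (all gyrB and parE reads in the sample). We will not halve counts for species yielding both products. Brines will be compared on this outcome at each date.
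4. We will calculate parE / (gyrB + parE) for every species in every sample. Scatter of around ten percentage points is ordinary. Much larger swings will prompt checks for low counts or misassignment.
5. Lineages will be tallied within each gene, because a single strain may contribute a variant of both.
6. We will compare the mock community with its known composition and obtain genus-level 16S profiles for a subset. For key species, we will multiply proportion by total load, regress this against species-specific qPCR estimates on log scales, and inspect residuals by species.

Results will be reported as semiquantitative. Pooling has had limited validation, and the losses expected without it are calculated from read shares. Brochothrix and Leuconostoc may remain well underestimated, Lactococcus may read high, and unfamiliar genera may be missed, which makes the 16S check necessary. Any change in primers or PCR conditions will require remeasuring the shares.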